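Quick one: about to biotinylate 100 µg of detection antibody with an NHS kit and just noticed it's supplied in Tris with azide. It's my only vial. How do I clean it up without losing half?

Use a 0.5 mL spin desalting column, such as a Zeba 7K, equilibrated in PBS. It removes both Tris and azide, and recovery is typically 80 to 90% or better. First check the label for BSA or gelatin, which would stay with the antibody and get biotinylated too. Those need a carrier removal kit or Protein A/G.

Spin out the storage liquid at 1,500 × g for one minute, then wash three times with 300 µL PBS. Load the antibody onto the centre of the resin, ideally 100 µL at 1 mg/mL and no more than 130 µL, and spin for two minutes into a low-binding tube. Residual Tris competes for the NHS ester, so use a second column if the stock contains 50 mM or more.

If the antibody is dilute, use a 0.5 mL 30K centrifugal concentrator instead, with three or four PBS exchanges. Keep at least 50 µL in it and rinse the membrane when collecting, as losses tend to be higher.

Check recovery by A280 (1 mg/mL IgG reads about 1.4) before discarding anything. Then add a 20-fold molar excess of freshly dissolved NHS-biotin, about 1.3 µL of 10 mM per 100 µg, for 30 to 60 minutes at room temperature. Save a fresh column for removing the free biotin afterwards.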